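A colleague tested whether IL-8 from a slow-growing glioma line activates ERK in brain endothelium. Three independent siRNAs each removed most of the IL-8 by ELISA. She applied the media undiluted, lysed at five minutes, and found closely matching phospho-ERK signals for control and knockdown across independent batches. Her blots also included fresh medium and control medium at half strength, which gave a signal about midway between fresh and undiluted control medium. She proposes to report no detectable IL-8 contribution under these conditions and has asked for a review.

A signalling response reveals a loss of ligand only when it lies on the rising part of its dose curve. Very potent tumour medium can hold cells on the plateau, where residual ligand and other secreted factors sustain the signal despite good silencing. In that case, both media must be diluted equally to a submaximal dose before a negative result means much.

Here, halving the control medium roughly halves the signal above baseline. Her undiluted medium is therefore already in the responsive range, and removing a major part of its activity should have shown up. The full-strength comparison is appropriate, and she can finish the analysis in the ordinary way.

1. Quantify phospho-ERK relative to total ERK in each lane, using exposures within the detector's linear range, as for any blot.
2. Subtract the fresh-medium value on the same blot to obtain the response attributable to conditioning.
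3. Compare each siRNA with the control from its own batch. Treat independently conditioned batches as the replicates, averaging any duplicate wells first.
4. Give the difference for each siRNA with a confidence interval, so that readers can see how large a contribution remains compatible with the data.
5. Present the ELISA values alongside the blots to establish that the transferred medium really was depleted. Keep the half-strength lane in the figure, since it shows that the assay can register a reduced stimulus.
6. State the producer cell density, medium volume, conditioning time and five-minute exposure, and say that the comparison used undiluted medium.

Her proposed conclusion stands. Depleting IL-8 made no detectable difference to acute ERK activation with this cell pairing and preparation. That leaves room for a small effect, or for a role in other responses or in a tumour, but she needs no further dilution series before writing it up.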